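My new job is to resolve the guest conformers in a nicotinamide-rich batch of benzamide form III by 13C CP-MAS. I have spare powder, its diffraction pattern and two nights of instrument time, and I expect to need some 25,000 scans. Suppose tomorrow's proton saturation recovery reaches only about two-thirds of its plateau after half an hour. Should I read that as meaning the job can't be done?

That would put T1 near half an hour, ruling out only the untreated powder. Dry milling with CuCl2 can make this material relax roughly a thousand times faster without detectably changing its form. There's little evidence, and grinding alone might explain much of it.

I'll mill two spare portions at 30 Hz for 30 minutes, giving just one 1.6 mol% anhydrous CuCl2, then check T1, linewidths and diffraction against the original. If either becomes fast and keeps its structure and resolution, I'll run it at 1.3 times T1, skipping copper if I can.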